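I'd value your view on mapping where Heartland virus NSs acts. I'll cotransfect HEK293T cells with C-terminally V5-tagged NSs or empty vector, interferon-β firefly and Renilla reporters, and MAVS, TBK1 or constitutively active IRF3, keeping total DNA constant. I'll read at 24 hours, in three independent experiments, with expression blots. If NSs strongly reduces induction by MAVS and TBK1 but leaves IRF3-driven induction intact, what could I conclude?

Let's draw the pathway as MAVS, then TBK1, then IRF3, then the promoter. Each activator bypasses the steps above it, so we are looking for the point where inhibition disappears.

Could the V5 tag mislead us? A tag can disturb folding or cover a binding surface, but that usually weakens activity, and here we have strong inhibition. To give us the wrong position, this short peptide would have to create a selective block or remove a separate downstream activity while sparing the first. Neither is likely, although it could affect the exact potency.

Could NSs simply suppress expression or harm the cells? That should also reduce IRF3-driven induction, which remains intact. Raw Renilla values and the blots will show whether MAVS or TBK1 is selectively lost, and the IRF3 comparison is sound provided its signal is within the responsive range.

We can therefore conclude that NSs inhibits interferon-β induction at TBK1 or between TBK1 and activated IRF3, most likely by interfering with IRF3 phosphorylation. Once IRF3 is active, its nuclear entry and transcriptional function appear spared. The MAVS result is explained by the same block, though an additional upstream target remains possible. This maps the step in transfected cells without establishing direct binding, so TBK1 co-immunoprecipitation and a phospho-IRF3 blot are the natural next experiments.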